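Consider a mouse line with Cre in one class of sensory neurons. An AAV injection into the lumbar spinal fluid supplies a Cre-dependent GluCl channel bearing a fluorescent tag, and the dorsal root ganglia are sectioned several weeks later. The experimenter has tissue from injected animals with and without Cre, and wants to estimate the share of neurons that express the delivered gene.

The tag is fused to a membrane channel, so each neuron may accumulate very little. Measured brightness is signal plus background. When signal is comparable to background variation, even after antibody staining, no cutoff separates the populations. We therefore need a signal independent of protein abundance, which amplified in situ hybridisation for tag mRNA supplies. An identically processed negative-control probe gives background alone, defining the threshold T = mean + 2 SD. The mRNA-positive fraction is then neurons above T divided by neurons scored. Leaky transcription also produces real mRNA, so repeat the calculation in injected Cre-negative animals to measure it.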